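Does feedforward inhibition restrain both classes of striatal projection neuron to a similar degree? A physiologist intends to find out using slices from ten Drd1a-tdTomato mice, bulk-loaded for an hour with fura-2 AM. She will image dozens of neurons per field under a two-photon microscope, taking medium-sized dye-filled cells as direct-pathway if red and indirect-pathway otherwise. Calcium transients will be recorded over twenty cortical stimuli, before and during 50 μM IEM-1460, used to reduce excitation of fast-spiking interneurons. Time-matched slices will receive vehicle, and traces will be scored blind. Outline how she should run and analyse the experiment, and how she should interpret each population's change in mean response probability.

The comparison first depends on whether non-red cells fairly represent the indirect pathway. Projection neurons make up roughly 95% of striatal neurons, divided about equally between classes. Among 100 neurons, about 47 indirect-pathway cells would therefore share the non-red category with five interneurons. Contamination is roughly a tenth before size selection, and excluding large cells and small, bright glia with slow signals leaves it too minor to be likely to reverse a substantial effect.

Saturation deserves more attention. Twenty stimuli resolve probability in steps of 0.05, and a cell starting at 0.9 can gain only 0.1, whereas one at 0.4 can gain 0.6. Intermediate stimulation leaves both populations room to rise. Sampling error is at most about 0.11 per cell per block, shrinking considerably across dozens of cells. Transients decay within a few seconds, so stimuli about 20 seconds apart avoid cumulative dye saturation.

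Each block then takes about seven minutes. With a 20-minute wash-in, including some stimulation because the block is use-dependent, recording lasts roughly 35 minutes. That is short against the hours over which serious dye loss and slice deterioration develop, and vehicle slices measure the remaining drift.

The experiment can proceed as planned. She should hold stimulus strength and detection criteria fixed, remembering that fura-2 dims with calcium near 800 nm, and follow the same cells throughout, including initially silent ones. Each cell's change in the fraction of successful trials should be averaged by class and mouse, corrected for vehicle, and compared directly between classes. An increase indicates net restraint by the IEM-sensitive circuit, most plausibly fast-spiking interneurons. Similar increases from comparable baselines, with a narrow confidence interval on their difference, support similar restraint, while a reliably larger increase indicates stronger restraint of that class. No change means no detectable net restraint at that stimulus, and a decrease suggests net facilitation by the drug-sensitive input.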